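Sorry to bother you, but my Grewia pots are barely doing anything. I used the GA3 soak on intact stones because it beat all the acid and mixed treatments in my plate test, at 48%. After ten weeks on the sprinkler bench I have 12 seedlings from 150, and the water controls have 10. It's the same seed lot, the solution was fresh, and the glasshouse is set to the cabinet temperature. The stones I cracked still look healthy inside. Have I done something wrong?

I doubt you did anything wrong. My best bet is that the sprinklers washed the GA3 off before much reached the seeds. On a plate, the residue stays around the stone and can soak in for weeks, whereas in a pot it drains away. That would explain healthy seeds behaving just like your water controls.

The likely fix is to open the stones before treating them. Crack them gently in a vice, soak for 24 hours at your usual GA3 concentration, and sow about 1 cm deep. Water sparingly from below for the first two or three weeks. Your acid plus GA3 and other mixed treatments also deserve another go, since they may win in pots despite losing on plates. Acid may let enough GA3 in before watering removes it. Neutralise the acid, rinse thoroughly and dry the stones before the GA3, but don't rinse afterwards.

The next suspect is moisture, since stones can dry out between sprinkler cycles or sit too wet to get enough oxygen. Check at sowing depth just before a watering, then cover the pots if dry or add perlite next time if sodden. Also tip out a pot and look for shoots that never surfaced, which would call for shallower sowing.

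To separate these, sow intact and cracked stones, each with and without GA3, both under the sprinklers and in covered pots watered from below. Put acid alone, acid plus GA3 and your full mixed treatment under the sprinklers too, and choose on live seedlings there. Three pots of 15 per combination should show a large effect within four to six weeks, but keep counting for at least two months. Add a plate of intact GA3 stones to confirm that the 48% repeats. If GA3 helps intact stones only in the covered pots, washout is likely. If the controls improve just as much there, it's moisture. Should the pots all fail, germinate on plates and pot up as soon as the roots show.

Keep your current stones, too. You can sieve out half, crack them and soak them again, which may rescue this batch without using more seed.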